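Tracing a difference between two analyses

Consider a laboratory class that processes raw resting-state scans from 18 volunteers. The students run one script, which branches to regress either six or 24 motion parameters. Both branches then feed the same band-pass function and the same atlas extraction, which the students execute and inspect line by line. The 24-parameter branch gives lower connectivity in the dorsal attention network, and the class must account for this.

When outputs arrive ready-made from separate pipelines, their labels need verifying. ABIDE's NIAK files marked as filtered, for example, are no different from its unfiltered files. Such data call for comparing variants and spectra, then measuring the gap under matched filtering.

These students, however, ran a single shared filter themselves, so it cannot differ between branches. The ordinary interpretation holds. Transform the correlations with z = arctanh(r), average within the network, and report the mean paired difference with its confidence interval. Because only motion regression varied, the difference can be attributed to that choice.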